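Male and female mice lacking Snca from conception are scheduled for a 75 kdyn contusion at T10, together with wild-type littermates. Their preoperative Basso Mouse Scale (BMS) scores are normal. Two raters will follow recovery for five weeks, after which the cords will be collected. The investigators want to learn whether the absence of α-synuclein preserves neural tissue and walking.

Begin with what produces a score. Stepping requires surviving circuitry, S, and drive to that circuitry, D, so write BMS = f(S, D). Ranking tissue survival by BMS assumes comparable drive. Injury probably increases reliance on descending dopamine, uncovering a weakness that knockouts previously compensated for. They can thus score about two points worse with more spared axons. Shams lack the triggering injury, and movement time can stay normal, so neither excludes this.

To separate the terms, raise D over an interval too short for S to change. This requires giving a dopaminergic drug, specifically a direct agonist that works independently of release.

1. Build the recovery curve solely from drug-free scores taken before surgery, on days 1 and 3, and weekly from day 7.
2. On days 7 and 14, score both genotypes and then inject the D1/D5 agonist SKF-81297 at 1 mg/kg intraperitoneally. Pilot 0.1 to 2 mg/kg if the model differs.
3. Have the same blinded raters rescore 15 minutes later, recording plantar stepping (BMS of at least 4).
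4. Time movement for 10 minutes with and without drug to detect general stimulation.
5. Calculate Δ = post-injection BMS − pre-injection BMS for each mouse, and compare genotypes. Preferably randomize vehicle groups too, covering retesting and lasting drug effects, and test the genotype-by-treatment interaction.
6. Estimate S independently by counting axons and neurons out to about 600 µm from the epicentre, since white matter area can miss differences. Analyse by sex, as neuron sparing may be limited to males.

A transient positive Δ in knockouts alone, with unchanged activity, suggests underdriven surviving circuits. Equal gains suggest nonspecific facilitation. No gain leaves damage, inadequate dosing and other transmitters unresolved.

The evidence remains preliminary. Controls that already step may have less room to improve, so consider adding similarly low-scoring controls. Rescue demonstrates reversibility without proving dopamine deficiency, and therapeutic value needs testing by temporary suppression after injury.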